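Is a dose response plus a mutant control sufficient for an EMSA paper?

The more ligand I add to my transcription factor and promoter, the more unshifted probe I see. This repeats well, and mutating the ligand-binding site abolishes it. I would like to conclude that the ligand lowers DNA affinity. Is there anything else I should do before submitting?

Measure soluble complex separately from insoluble material, then determine Kd in centrifuged solution. Ligands can free probe by preventing nonspecific precipitation, an effect your mutation would also abolish.

Image the wells and normalize every signal to the protein-free lane's total. If the discrete complex persists while stuck or missing probe returns, suspect improved solubility.

For Kd, use thermophoresis under conditions where spinning removes little, comparing full titrations without ligand, with saturating ligand, and with a nonbinding analogue. Your conclusion holds only if Kd rises clearly beyond replicate variation and whatever the analogue does.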